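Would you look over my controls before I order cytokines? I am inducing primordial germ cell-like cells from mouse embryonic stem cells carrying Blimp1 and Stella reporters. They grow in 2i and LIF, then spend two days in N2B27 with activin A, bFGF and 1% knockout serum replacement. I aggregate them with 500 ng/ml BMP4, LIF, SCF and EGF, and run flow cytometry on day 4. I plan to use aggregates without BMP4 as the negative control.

Your preinduction uses activin A and bFGF, so the cells first meet added BMP4 at aggregation. BMP4-free aggregates become an unsafe negative control when preinduction already includes BMP4 and a WNT agonist, after which some lines do best with no more. Your cells have had no such exposure, so go ahead as planned. Keep 500 ng/ml BMP4, run otherwise identical aggregates without it, and expect very few double-positive cells in those controls. Apply the same gates throughout, and report both the positive percentage and positive cells per aggregate.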